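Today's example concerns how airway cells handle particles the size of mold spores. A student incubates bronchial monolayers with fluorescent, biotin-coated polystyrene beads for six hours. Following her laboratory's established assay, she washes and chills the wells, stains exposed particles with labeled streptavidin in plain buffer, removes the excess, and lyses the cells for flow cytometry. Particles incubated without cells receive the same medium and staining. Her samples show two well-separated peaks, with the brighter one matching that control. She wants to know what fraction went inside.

Can she use that control to set her gate? Recall when doing so goes wrong. Living Aspergillus conidia become metabolically suppressed beside epithelial cells, and they can take up little calcofluor even while outside, probably because their germination stalls. Conidia grown alone then give a misleading picture of an external spore, and we have to establish position with confocal stacks and a membrane label.

Now look at what she put in the wells. Polystyrene has no metabolism and does not germinate. Its biotin was attached during manufacture, so the amount of stain target does not depend on growth. Both sets of beads also saw the same medium and buffer. Her control therefore represents the external particles, as the matching bright peak and the clear gap suggest.

She should carry on as usual. She selects single beads by scatter and their own fluorescence, places the streptavidin gate below the control peak, and calculates 100 × negative beads / all beads counted. She then averages across independent experiments and reports the percentage of cell-associated beads that were internalized.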